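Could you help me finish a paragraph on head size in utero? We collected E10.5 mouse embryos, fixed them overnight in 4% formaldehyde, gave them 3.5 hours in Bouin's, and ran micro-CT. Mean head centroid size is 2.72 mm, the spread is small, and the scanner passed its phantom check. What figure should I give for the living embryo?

Most people would quote 2.72 mm, or add 10–20% for shrinkage. Both fall short, because your protocol can reduce linear size by slightly more than a quarter. Neither a phantom nor a small spread reveals a loss shared by every embryo.

Calculate 2.72 / 0.735, without a cube root, as centroid size is linear. Then write: "Measured centroid size was 2.72 mm, corresponding to approximately 3.7 mm fresh, assuming a retained fraction of 0.735 along every axis."

Evidence for that factor is limited and other labs' results are mixed, so test it on your next litter. Stage by tail somites, and photograph the embryos submerged in an unchanging position before fixation, afterwards and after scanning. Landmark them identically and divide each processed mean by the fresh mean.

For future work, consider 4% formaldehyde with 5% glutaraldehyde and an hour in iodinated contrast. Glutaraldehyde mixtures sacrifice only about 2–8% of size. Compare shapes against fresh photographs anyway, since the 1% mixture in particular can hold its size yet distort in air.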